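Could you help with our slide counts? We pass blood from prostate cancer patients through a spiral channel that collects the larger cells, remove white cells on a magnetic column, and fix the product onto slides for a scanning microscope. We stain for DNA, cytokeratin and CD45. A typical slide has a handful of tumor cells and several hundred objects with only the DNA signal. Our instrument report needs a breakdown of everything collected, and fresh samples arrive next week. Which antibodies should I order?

Objects like these arise when something is large enough to be collected but has nothing for the magnetic beads to bind. Bare nuclei fit both conditions, whatever the shape of the sorting channel. They can be the largest background class, well ahead of erythroblasts. Because they have lost their plasma membrane, more surface antibodies will leave them blank. Your most useful purchase is fluorescent concanavalin A (ConA), a lectin that binds mannose-containing glycans of the nuclear envelope.

1. Combine ConA with your DNA dye, tumor markers, CD45/CD16, glycophorin A and CD41. Add brightfield to the scan.
2. Titrate ConA on intact cells and deliberately isolated nuclei, and set a threshold between them. Cell surfaces can bind it too.
3. Try applying ConA before fixation, because permeabilizing for cytokeratin exposes internal membranes. Verify that the controls remain separate on finished slides.
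4. Exclude tumor-marker-positive objects. Score ConA-positive objects as bare nuclei, CD45/CD16-positive ones as leukocytes, and glycophorin A-positive ones as erythroblasts. Megakaryocytes need continuous CD41 membrane staining and matching morphology. CD41 dots are attached platelets and do not decide the class.
5. Require each class to be below threshold for the other three stains, and leave other patterns unclassified.
6. Report each class per milliliter of input blood and as a fraction of all DNA-positive, tumor-marker-negative objects.
7. Confirm that scored nuclei lack cytoplasm in brightfield, and process healthy blood identically.

These four classes can cover over 90% of background. If you fall far short, revisit staining and thresholds before pursuing rarer lineages. The evidence on proportions is thin and may not transfer to your spiral's size cutoff, so report your own counts. The stain cannot tell you where the nuclei came from or whether processing made them, and unclassified objects may include marker-negative tumor cells.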